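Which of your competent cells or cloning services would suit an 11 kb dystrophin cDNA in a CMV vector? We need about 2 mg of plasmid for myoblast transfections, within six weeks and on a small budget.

I'm an AI assistant and don't sell cells or services, but I'd use NEB Stable cells, with Stbl3 as an alternative. Both suit large plasmids prone to rearrangement, though Stbl3 is endA-positive and needs the optional nuclease-removal wash during minipreps.

First try Addgene or a dystrophin lab for an existing full-length CMV construct, since synthesizing 11 kb could exhaust both your budget and your six weeks. If you have the cDNA and need to move it, use restriction cloning or HiFi assembly with three or four overlapping fragments.

Grow everything at 30°C, allow 24 to 36 hours for colonies, and screen about a dozen by digest, favoring smaller ones because deletions often grow faster. Confirm by whole-plasmid sequencing and freeze a glycerol stock immediately.

For 2 mg, I'd grow 2 to 2.5 liters of LB from a fresh colony and use an endotoxin-free gigaprep, or pool several maxipreps if you already have the kit. Sequence the final prep too. Allow three weeks for cloning and one for scale-up, leaving two spare. If you're still stuck in week three, get a subcloning quote, specifying a stable strain and 30°C growth.

Test transfection with a small prep meanwhile, because myoblasts take up plasmids this large poorly and you may need electroporation.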